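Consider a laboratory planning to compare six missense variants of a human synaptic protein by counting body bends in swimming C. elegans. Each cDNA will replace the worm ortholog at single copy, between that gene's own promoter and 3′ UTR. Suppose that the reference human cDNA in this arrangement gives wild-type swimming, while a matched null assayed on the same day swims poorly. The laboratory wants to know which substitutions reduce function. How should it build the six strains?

The existing design is suitable. Native flanking sequences become a concern when a correct, transcribed reference cDNA fails to rescue, as can happen with human PTEN at daf-18 even though that protein can at least partly substitute. Here the reference restores normal swimming against a same-day null, so there is no need to add GFP::T2A, the unc-54 3′ UTR and a retained cassette. Put all six variants into the present layout, include a known inactive control, and compare them with the reference alongside wild type and null.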